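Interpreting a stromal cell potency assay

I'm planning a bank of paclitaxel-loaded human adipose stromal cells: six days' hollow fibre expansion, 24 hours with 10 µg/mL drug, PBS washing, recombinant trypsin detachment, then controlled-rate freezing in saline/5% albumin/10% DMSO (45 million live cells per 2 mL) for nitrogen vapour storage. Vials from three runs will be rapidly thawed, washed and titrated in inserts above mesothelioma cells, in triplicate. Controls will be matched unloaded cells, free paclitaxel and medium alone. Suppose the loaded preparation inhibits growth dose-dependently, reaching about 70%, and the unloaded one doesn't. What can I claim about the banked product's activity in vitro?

Let's start with what these methods assume. Freezing protocols for stromal cells were built around untreated cells, whose usefulness depends on their surviving and functioning after the thaw. Ours have stabilised microtubules and may tolerate freezing less well, so we could worry that thawed vials misrepresent fresh cells. But our question is about the banked product, and thawed vials are exactly that. Paclitaxel also survives freezing and can leave both living and dying cells. Even substantial death would change our account of how the drug is released without undoing the observed activity. We should record post-thaw viability so that the cell dose is clearly defined.

Next, an insert assay relies on the active agent crossing a membrane and reaching the targets through the medium. Paclitaxel is lipophilic and binds tubulin, but that binding is reversible, and it acts at nanomolar concentrations. Could we just be seeing leftover loading solution? We start at about 12 µM, so we need roughly a ten-thousandfold dilution to approach 1 nM. PBS washing, detachment, reformulation, the post-thaw wash and dilution into the assay should together exceed that comfortably. Drug carried by the cells is much the likelier source. Meanwhile, the inactive unloaded cells argue against nutrient competition, residual DMSO or ordinary stromal secretions as the explanation.

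So, provided the three runs agree, we can claim that the banked product, after thawing and washing, inhibits growth of these mesothelioma cells in vitro in a dose-dependent way, reaching about 70% over the range tested. The effect depends on paclitaxel loading and needs no direct contact, consistent with release of active drug. We can use the free paclitaxel curve to express that potency as drug equivalents per cell. The claim applies to the storage period tested, and we would need a fresh comparator only if we wanted to say that freezing leaves potency unchanged.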